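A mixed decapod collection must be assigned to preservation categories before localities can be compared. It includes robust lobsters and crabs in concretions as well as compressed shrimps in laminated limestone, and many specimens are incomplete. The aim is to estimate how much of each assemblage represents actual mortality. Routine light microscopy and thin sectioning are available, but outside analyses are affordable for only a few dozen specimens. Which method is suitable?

Score every specimen under the binocular microscope as probable carcass, probable moult or indeterminate, then compare those calls with cuticle thin sections from a subset. Use separate criteria for each body type, and record completeness separately, because moults can be intact and carcasses can fall apart.

Muscle or gut contents are the best evidence of a carcass, although absent muscle indicates a moult only in well-exposed specimens from beds that routinely preserve it. In lobsters, moults typically have the carapace split along the midline or rotated away from the abdomen. In crabs, look for opened pleural sutures and a carapace lifted or offset from the sternum. In compressed shrimps, look for an empty, otherwise articulated shell with a displaced or missing carapace, using low-angle light and, if possible, a 365 nm UV torch to search for phosphatised muscle. Cuticle glows too, so look for fibres. Isolated claws and fragments usually stay indeterminate.

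Section about five to ten specimens per main taxon and lithology, including clear examples of both categories. Cut perpendicular to the cuticle at the same anatomical position. Loss of endocuticle layering beneath intact exocuticle may support a moult, but decay and dissolution can mimic this, so apply it to doubtful specimens only where it separates the clear ones. It is likely to work best in the robust lobsters and crabs. Thin-shelled shrimp moults can keep even the fine inner layers, so scoring layered cuticle as probable carcass risks inflating mortality. For the shrimps, rely on posture and soft tissue, and record indeterminate if layering is all you have.

Spend the outside budget on SEM with elemental analysis, mainly to confirm suspected muscle by its fibrous texture. Phosphorus alone is not diagnostic, since cuticle also contains it. Send about ten clear examples first, then spread the rest across localities if those prove informative.

For each locality, count individuals rather than pieces and report the carcass proportion among determinable specimens, with a confidence interval. Add the bounds obtained by treating all indeterminates first as moults and then as carcasses. Compare similar taxa in similar rock, or the differences may mostly reflect preservation and collecting.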